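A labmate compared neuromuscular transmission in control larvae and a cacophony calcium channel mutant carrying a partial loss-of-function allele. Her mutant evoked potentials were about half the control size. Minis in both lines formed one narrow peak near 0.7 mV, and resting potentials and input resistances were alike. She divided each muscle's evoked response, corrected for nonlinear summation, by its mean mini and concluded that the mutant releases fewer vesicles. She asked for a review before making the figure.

Confirm first that the mean mini can stand for one vesicle. Here it can, because the allele reduces calcium entry and the minis match controls in size and spread. Trouble arises at hyperexcitable terminals, where minis can stay enlarged even after TTX, probably through multivesicular release. Those call for the first evoked peak in low calcium.

Her calculation stands: m = V/[q(1 − V/D)], where V is the evoked amplitude, q is the mean mini, and D is reversal minus resting potential. She can make the figure as planned.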